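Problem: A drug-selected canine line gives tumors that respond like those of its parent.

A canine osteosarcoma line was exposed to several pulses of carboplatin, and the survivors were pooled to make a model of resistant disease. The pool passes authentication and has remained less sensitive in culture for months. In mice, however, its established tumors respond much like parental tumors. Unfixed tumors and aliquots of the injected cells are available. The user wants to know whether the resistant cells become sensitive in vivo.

Possible cause: The tumors may contain few resistant cells. Pulsed selection can spare parental-like cells, which may take over while tumors establish. A mixture can pass authentication and keep its phenotype in culture, so response curves alone cannot show that any cell changed.

1. Find a heritable marker. Compare parent and pool by DNA-content flow cytometry and copy-number profiling, sorting distinct peaks before profiling. If no natural marker exists, consider repeating with barcoded, characterized clones.

2. Measure each population's share of the injected batch. For ploidy, calculate the DNA index as the sample's G1 peak position divided by that of diploid dog lymphocytes. Exclude doublets. A near-tetraploid G1 peak can overlap parental G2/M, so look for its own G2/M at twice the signal. Ignore shifts within the peaks' coefficient of variation, roughly 2–4%.

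3. Sample every tumor, including untreated controls, and any recurrence or accessible metastasis. Freeze some for DNA. Mince the rest in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh, and stain with DAPI.

4. Exclude host nuclei. Run mouse tissue as a control, because dog and mouse peaks may overlap. If they do, quantify your marker with a dog-specific DNA assay instead.

5. Make the key comparison. Divide the selected population's count by the total canine tumor count in each lesion, and set that fraction beside its fraction in the inoculum. Untreated tumors show whether it declined without the drug.

6. Confirm ancestry with a second marker, such as an amplification unique to one population, because ploidy can change.

Interpretation: Assign tumor behavior only to populations recovered. Without composition data, report that the pool formed responsive tumors and that the cells responsible are unknown. Depletion shows a disadvantage only in this mixture and host. To test the selected cells alone, purify or clone them, retest resistance and inject them separately.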